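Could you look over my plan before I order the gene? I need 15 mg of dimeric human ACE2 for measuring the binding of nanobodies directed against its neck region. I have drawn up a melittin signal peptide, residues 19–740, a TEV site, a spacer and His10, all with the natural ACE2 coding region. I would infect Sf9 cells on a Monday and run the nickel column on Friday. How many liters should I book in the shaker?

Order the gene with the T371W substitution, and book two liters. That version gives around 10 mg/L, which leaves you a modest margin.

Your present design puts the tag on the end of a protein whose job is to remove C-terminal residues. Wild-type ACE2, a zinc carboxypeptidase, would be secreted well, but by Friday much of it would have trimmed its tag and would run through the column. Inhibitors added that day cannot undo this. The tryptophan obstructs the substrate pocket while preserving the dimer and binding outside the active site, which is all your nanobodies require.

Start with a small culture and probe the medium for both ACE2 and His to see that the tag survives. Then infect at 2 million cells/mL with about 20 mL of P2 stock per liter, and collect at 96 hours. Wash the nickel resin with 20 mM imidazole and elute with 300 mM.

Keep EDTA out of these flasks. It is useful for protecting the tag on wild-type enzyme, but at 1 mg/L or less you would need at least fifteen liters.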